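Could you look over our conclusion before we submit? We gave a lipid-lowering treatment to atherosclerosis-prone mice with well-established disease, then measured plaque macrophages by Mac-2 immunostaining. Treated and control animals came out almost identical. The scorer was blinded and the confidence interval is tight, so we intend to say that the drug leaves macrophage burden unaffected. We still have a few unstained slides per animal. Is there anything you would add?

Your signal is the product of two things: how many macrophages are present, and what share express galectin-3, the protein Mac-2 detects. In old, untreated plaques, well over half may go unlabeled. Statins and cholesterol withdrawal make more of them positive. Your flat result could thus mean either no effect or a smaller population that stains more completely, and neither blinding nor precision separates those readings.

Here is how I would use your slides.

1. Above all, stain for CD68 and base the conclusion about burden on that.
2. Include galectin-3 and a nuclear dye, scoring the full plaque on three to five sections from each animal.
3. Work out each animal's double-positive count over its CD68-positive count. Plot this by group in a separate panel, since it describes phenotype. Published values are too sparse and dependent on staining conditions to substitute.
4. Look for overlap with smooth muscle actin, as CD68 can appear in smooth muscle cells too.

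If the slides prove unusable, write that Mac-2-positive area was unchanged and total macrophage content remains undetermined.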